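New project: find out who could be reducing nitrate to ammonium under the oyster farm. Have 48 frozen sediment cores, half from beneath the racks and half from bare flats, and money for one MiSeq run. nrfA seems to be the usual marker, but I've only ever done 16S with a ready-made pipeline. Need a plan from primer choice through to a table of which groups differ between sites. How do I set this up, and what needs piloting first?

Use nrfA, and pilot the primers first, since marine coverage is uneven.

1. Check nrfAF2aw/nrfAR1 (about 270 bp) and their MOD redesigns against marine references.
2. Extract one consistent depth, say 0 to 2 cm, with PowerSoil Pro.
3. On three cores per habitat, test annealing at 50 to 58 °C and tenfold dilution for inhibition. Clone and Sanger sequence some products to confirm identity.
4. Sequence all 48 together with blanks and a mock, using 2 × 250 reads and 15 to 20% PhiX.
5. Run cutadapt and DADA2, discard translations that aren't NrfA, and classify against GTDB-derived proteins with DIAMOND. Since nrfA clades cross phyla, plain lineages can stall at Bacteria. Assign references to published clades on a protein tree, prefix every rank (CladeX_Bacteria;CladeX_Phylum;...), and test on held-out references.
6. Build your table with ANCOM-BC2, accounting for cores sharing a rack. Report clade plus deepest supported taxon.

Save DNA for qPCR, since proportions won't show whether total nrfA differs.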